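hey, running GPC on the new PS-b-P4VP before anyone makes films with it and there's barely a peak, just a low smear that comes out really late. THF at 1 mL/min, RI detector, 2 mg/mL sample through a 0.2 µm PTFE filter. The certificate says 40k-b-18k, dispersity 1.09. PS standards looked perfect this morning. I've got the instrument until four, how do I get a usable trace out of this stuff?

Your P4VP block is almost certainly sticking to the column. THF is a poor solvent for it, so it can also form micelles, and PS standards won't reveal either problem. The polymer may well be fine.

The best fix is DMF with about 0.05 M LiBr at 50 °C, ideally on an instrument already running it. Dissolve fresh sample in that eluent at 2 to 3 mg/mL and filter as before. Only convert your system if the owner agrees and the columns allow it, since changing over at low flow, settling the RI baseline and recalibrating takes hours. Use PMMA standards, as PS behaves poorly in DMF.

If you're stuck with THF until four, try adding 2 to 5% triethylamine to both eluent and sample, again with the owner's approval. Flush at least three column volumes, purge the RI reference cell and rerun a standard. This reduces adsorption but may not dissolve an 18k P4VP block properly, so if it still smears, book a DMF run. Don't keep injecting in plain THF, and flush before handing over.

Look for one narrow peak without a shoulder, and don't expect the apparent mass to be exactly 58k. Meanwhile, proton NMR in deuterated chloroform will check the block ratio.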